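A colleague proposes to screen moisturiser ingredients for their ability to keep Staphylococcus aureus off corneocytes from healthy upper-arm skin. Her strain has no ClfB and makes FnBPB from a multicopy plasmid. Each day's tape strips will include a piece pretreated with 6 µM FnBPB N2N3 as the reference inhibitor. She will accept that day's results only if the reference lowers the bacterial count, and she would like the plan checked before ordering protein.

The acceptance rule depends on FnBPB being blocked by its own binding domain. On healthy corneocytes, that pretreatment produces no detectable reduction for at least one strain built like hers, and there are reports of bacterial clumps. She risks rejecting sound runs, or deciding wrongly that her assay does not measure FnBPB binding.

The main correction is to use ClfB N2N3 as the reference. At the same concentration it does reduce adherence. Both adhesins bind loricrin, and the ClfB domain likely takes up ligands that FnBPB would use. Her strain suits this approach because it has no ClfB of its own to be blocked. She should check that other redundant adhesins are absent too.

I recommend the following procedure.

1. Quarter the tape strips and spread each donor's pieces across all treatments.
2. Assign pieces to no pretreatment, ClfB N2N3 and the nonbinding control ClfA N2N3. Reserve another for an adhesin-negative strain.
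3. Apply 100 µL of the assigned domain at 6 µM and leave it for 40 minutes at room temperature.
4. Wash with 1 mL of PBS, then allow five minutes for drying.
5. Add 100 µL of exponential-phase bacteria, adjusted to OD600 1.0 in PBS, for one hour at 37 °C.
6. Remove unattached bacteria and count coded samples, recording clumping beside the totals.
7. Compare each treatment with the same donor's untreated piece.

If she wants to give FnBPB N2N3 a chance, she can run it at 6 µM beside the other two domains. It earns a place only by lowering counts without clumps while ClfA leaves them alone. Any other outcome is inconclusive about binding. She should also avoid describing the ClfB reference as loricrin-specific, since it has several ligands.

I would approve the screen with a revised rule: order ClfB and ClfA N2N3, and accept a run when the first reduces adherence and the second does not.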